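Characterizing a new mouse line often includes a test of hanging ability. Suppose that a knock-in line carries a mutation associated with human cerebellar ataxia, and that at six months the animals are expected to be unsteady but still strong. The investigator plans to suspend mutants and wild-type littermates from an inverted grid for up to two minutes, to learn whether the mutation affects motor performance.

Score hindlimb releases and immobility alongside latency to fall, using video and an observer blind to genotype. A release occurs when the hindpaws leave the grid while the forepaws hold, and it should be kept out of error totals. Count pauses and sum their duration, trying a 1 s minimum on coded pilot footage. Where hang times differ, divide counts and immobile time by time spent hanging.

The reason is that long hangs can conceal impairment. At 16 weeks, ataxic woozy (Sil1 mutant) mice hang about as long as heterozygous controls, but they pause more, and the controls release their hindlimbs roughly twenty times as often with sexes pooled. Latency misses this difference, and treating releases as failures reverses the ranking.

A different line at a different age calls for a check. Within each genotype, calculate Spearman correlations between these measures and beam-walking missteps. Fewer missteps with more releases, and more missteps with more immobility, support reading releases as better function and immobility as worse. Report the three measures separately, and rely on that reading only after the check supports it.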